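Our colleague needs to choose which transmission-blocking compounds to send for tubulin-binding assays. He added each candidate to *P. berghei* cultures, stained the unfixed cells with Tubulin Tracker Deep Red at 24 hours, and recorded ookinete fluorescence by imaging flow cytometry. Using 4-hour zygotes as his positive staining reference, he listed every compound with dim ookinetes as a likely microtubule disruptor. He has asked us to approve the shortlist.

Intact mature ookinetes can exclude this dye even when their microtubules are normal, whereas early zygotes admit it. Dimness therefore cannot justify the shortlist. He should repeat the experiment with 24-hour vehicle controls, applying 250 µg/mL lysophosphatidylcholine for 2 minutes and washing before staining. Because labeling will be partial, he should report the proportion stained, compare arrays among labeled cells, and confirm hits by fixed-cell immunofluorescence. Findings on this barrier are limited and differ between groups, so he should first test vehicle controls with and without permeabilization.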